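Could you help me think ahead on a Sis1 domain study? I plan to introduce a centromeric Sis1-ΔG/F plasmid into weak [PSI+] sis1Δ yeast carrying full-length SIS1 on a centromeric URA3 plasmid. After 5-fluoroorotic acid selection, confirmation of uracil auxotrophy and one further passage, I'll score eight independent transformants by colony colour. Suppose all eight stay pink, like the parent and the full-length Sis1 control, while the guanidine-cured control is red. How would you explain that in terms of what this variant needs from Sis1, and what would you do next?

If the apparent maintenance were wrong despite good controls, the likeliest blind spot would be the period when both plasmids share a cell. Gene conversion could restore the G/F sequence to the incoming plasmid, or a ura3 mutation could let the original plasmid survive selection. Either cell would be 5-FOA resistant, auxotrophic for uracil and pink, while still making full-length Sis1.

The relative rates make this unlikely. Centromeric plasmids are lost at roughly one percent per division, whereas such recombination or mutation is typically orders of magnitude rarer. Escapers could dominate if true ΔG/F cells were dead or very sick, but Sis1 lacking only this region supports growth. Prion loss would simply give viable red colonies. Hidden SIS1 would therefore have to win in all eight independent transformants, which is implausible with ordinary colony yields on 5-FOA.

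Another possibility is that the prion is being lost too slowly to have shown yet. However, selection, passage and colony growth cover several tens of generations, enough to dilute the old Sis1 and the relatively few seeds of a weak variant. A substantial propagation defect would already give red colonies or sectors, although slight instability could escape notice.

The best explanation is that this weak [PSI+] variant does not need the Sis1 G/F region for maintenance in this background. The remaining protein, including the J domain, G/M region and C-terminal domains, supports enough Hsp70- and Hsp104-dependent fragmentation to keep transmitting seeds. This does not mean that the variant is independent of Sis1.

The next step is to confirm the expected Sis1 size by PCR or immunoblot, show that guanidine turns the isolates red, and compare Sup35 polymers and red-colony frequency with the full-length control. Deleting the G/M and C-terminal regions, alone and with G/F where viable, would then locate what the variant does need.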